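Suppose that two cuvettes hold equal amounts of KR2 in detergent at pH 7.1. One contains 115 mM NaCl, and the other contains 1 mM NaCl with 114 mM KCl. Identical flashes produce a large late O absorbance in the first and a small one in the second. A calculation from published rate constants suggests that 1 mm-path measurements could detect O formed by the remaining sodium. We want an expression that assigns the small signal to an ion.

Measure a third cuvette containing 1 mM NaCl and 114 mM N-methyl-D-glucamine (NMG) chloride at the same pH and ionic strength. The need follows from how the signal arises.

Each substrate feeds O at a rate that depends on its uptake constant times its concentration. Potassium's constant is small, but its concentration here is about a hundred times sodium's. When both contributions are small, they approximately add:

S(KCl) ≈ B + a[Na⁺] + b[K⁺].

Here B is background, and a and b are signal per unit concentration. Crediting sodium with everything assumes that b is zero, which sodium rate constants cannot establish. NMG is not transported, so:

S(NMG) ≈ B + a[Na⁺].

Equal sodium makes those terms cancel, leaving S(KCl) − S(NMG) ≈ b[K⁺]. At neutral pH, expect this difference to contain most of the small signal.

The coefficients describe how much visible O accumulates, which can change without any change in transport. Thus S(NMG) ≈ 0 does not imply proton pumping.

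Evidence across laboratories is mixed, so check that the difference rises with potassium and confirm transport electrically.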